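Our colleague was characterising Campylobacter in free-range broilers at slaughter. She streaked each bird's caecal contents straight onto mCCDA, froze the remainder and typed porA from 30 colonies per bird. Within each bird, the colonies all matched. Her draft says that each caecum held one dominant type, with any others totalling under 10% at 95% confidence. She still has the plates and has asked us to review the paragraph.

Sequence porA deeply from the frozen contents and from whole-plate sweeps before keeping that claim. Her limit, 1 − 0.05^(1/30), applies only to pickable colonies. Even without enrichment, picks can miss a co-dominant type growing on the same plate, and can all belong to a minority. Picking more would preserve the bias.

She should scrape up all growth, confluent areas included, and extract DNA from it and from bead-beaten contents. After diluting the extracts, initially tenfold, she should amplify the short variable region in triplicate with a high-fidelity polymerase, alongside blanks. She should call exact variants, allowing length differences, and discard chimeras, sequences with stop codons and variants with ten or fewer reads overall. Once rarefaction curves plateau, she can compare samples at equal depth, taking abundance from the contents and culturability from the sweeps.

The supporting evidence covers few flocks, and a known mixture would help her check PCR bias. Meanwhile, the draft should read: "One type was detected among 30 colonies per bird; other types, including abundant ones, cannot be excluded."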